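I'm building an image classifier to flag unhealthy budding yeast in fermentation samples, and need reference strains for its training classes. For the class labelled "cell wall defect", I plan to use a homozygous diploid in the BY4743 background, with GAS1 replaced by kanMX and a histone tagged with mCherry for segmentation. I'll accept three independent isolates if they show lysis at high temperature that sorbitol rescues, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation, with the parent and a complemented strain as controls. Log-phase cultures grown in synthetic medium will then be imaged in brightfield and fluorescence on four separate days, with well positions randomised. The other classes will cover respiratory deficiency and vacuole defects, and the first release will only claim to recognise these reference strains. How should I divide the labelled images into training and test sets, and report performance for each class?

Your effective sample size is much smaller than your image count. Three isolates on four days give twelve cultures per class, even if each supplies thousands of cells. With 1,000 cells, counting error on 90% recall is about one percentage point, whereas differences between days or isolates could plausibly be several times that. A random split of cells would put the same medium batch, focus and illumination on both sides and probably flatter the classifier.

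The biological signal should be large enough. Cells lacking Gas1 tend to be rounder and larger, and a change of around a micrometre in a five-micrometre cell spans several pixels at ordinary high magnification. You therefore do not need them to lyse during imaging. A stray mutation is unlikely to define the class given three isolates and complementation, and randomised wells deal with position effects. The model may well learn the shape peculiar to gas1 mutants, but that is compatible with a release claiming only to recognise these strains. Histone brightness could offer a shortcut, though not while mCherry serves only for segmentation, as you intend.

Go ahead with the strains and imaging as planned, and split by isolate and day together. For each of twelve folds, test on one isolate per class from one day, train on the other two isolates from the other three days, and leave the five remaining cultures per class out of that fold. Do any tuning within the six training cultures, and treat the parent as the healthy class, split by day if you have only one isolate. Report the confusion matrix and each class's recall and precision, weighting cultures equally and stating the class proportions, along with how often parent cells are flagged. Show all twelve fold results by day and isolate, since their spread describes reliability better than an interval calculated from cell counts.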